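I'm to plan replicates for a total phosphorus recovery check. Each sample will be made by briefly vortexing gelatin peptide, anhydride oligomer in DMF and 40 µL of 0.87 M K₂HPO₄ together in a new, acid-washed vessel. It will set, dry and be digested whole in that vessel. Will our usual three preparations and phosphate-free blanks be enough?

Detergent residue is the standard worry with phosphorus, but new, acid-washed vessels dispose of it.

What catches my eye is that a strong salt solution is still dispersing as the material begins to set. Anything it throws out of solution may be trapped in patches. With these ingredients that does happen: phosphate forms a precipitate with the peptide, probably by salting out, and cross-linking before it clears leaves a weak, uneven gel.

To affect my answer, though, the measurement would have to depend on structure or on which piece I sampled. I'm digesting everything in its original vessel, with nothing washed out or cut away. Each sample contains 34.8 µmol of added phosphorus wherever it ends up.

So patchiness gives me no reason for extra replicates. I'll vortex the stocks together as planned, run three preparations, subtract the blanks and report recovery against 34.8 µmol.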